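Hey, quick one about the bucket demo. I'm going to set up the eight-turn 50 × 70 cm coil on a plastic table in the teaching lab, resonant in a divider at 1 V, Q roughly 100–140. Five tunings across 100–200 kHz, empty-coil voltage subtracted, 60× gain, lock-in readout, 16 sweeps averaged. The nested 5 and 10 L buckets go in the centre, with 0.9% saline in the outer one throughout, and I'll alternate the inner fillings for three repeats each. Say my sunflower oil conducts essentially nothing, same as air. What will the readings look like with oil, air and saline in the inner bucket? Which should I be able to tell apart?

At these frequencies, the sample loads the coil mainly through eddy currents, which dissipate energy and lower the resonant voltage. The outer saline contributes in every condition, so the question is what the inner filling adds. For a uniform cylinder, loss scales with height and the fourth power of radius. As a rough estimate, the outer saline adds a few milliohms to a coil resistance near one ohm, and inner saline adds perhaps half as much again. Changes of a few tenths of a percent are well within reach of this readout.

A coil this large could pick up ambient interference. To matter, however, that pickup would have to approach the sample signal, fall within the narrow lock-in bandwidth and survive 16 averages. At 1 V drive, this is unlikely beyond an occasional noisy tuning.

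Oil also has about three times the permittivity of air, which could shift the resonance capacitively. However, the surrounding saline largely screens the inner compartment, and the tuning capacitance is in nanofarads, so any difference should be negligible. The air-filled bucket will tend to float, so it needs securing with a nonmetallic restraint to keep the outer saline level constant.

Oil and air should therefore give the same reading within repeat scatter, both offset from the empty coil by the outer saline. Inner saline should give a clearly larger change, very roughly one and a half times as large, with the gap generally widening at higher frequencies. Saline should be distinguishable from both, while oil and air should be indistinguishable.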